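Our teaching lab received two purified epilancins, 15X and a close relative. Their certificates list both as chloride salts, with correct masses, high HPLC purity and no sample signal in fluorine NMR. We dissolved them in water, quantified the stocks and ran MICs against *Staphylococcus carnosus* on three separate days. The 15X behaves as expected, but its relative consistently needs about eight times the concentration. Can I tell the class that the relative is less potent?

Yes, you can, for this strain under your conditions. An unexpectedly weak epilancin deserves suspicion when it still carries trifluoroacetate from purification, since that counterion can mask potency until it is removed by repeated lyophilization from dilute HCl. Your certificates settle the matter. Both samples are chloride salts, and fluorine NMR would have revealed residual trifluoroacetate. You can interpret the plates in the normal way.

1. Confirm that the growth and sterility controls passed on each day.
2. Express every MIC in µM, using your measured stock concentrations.
3. Give the median and range for each peptide.
4. Divide the relative's MIC by that of 15X within each day, and report those ratios with the strain, medium, inoculum and incubation conditions.

An eightfold gap is three doubling dilutions, whereas routine scatter is about one. Because the gap recurs and your reference peptide performs properly, it supports a real difference in activity. Neither sample needs further treatment before you present the comparison.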